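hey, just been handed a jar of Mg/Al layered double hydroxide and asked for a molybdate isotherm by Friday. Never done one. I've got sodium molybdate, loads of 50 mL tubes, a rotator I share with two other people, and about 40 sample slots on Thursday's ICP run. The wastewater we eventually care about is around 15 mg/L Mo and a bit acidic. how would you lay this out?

I'd run ten concentrations in duplicate, with 40 mg of solid in 40 mL per tube, rotated for 24 hours. Book the rotator now for Tuesday to Wednesday, leaving time to filter and dilute.

Make a 1,000 mg/L Mo stock (2.52 g/L of sodium molybdate dihydrate) and prepare 100 mL each of 2, 5, 10, 15, 25, 50, 75, 100, 200 and 300 mg/L. That brackets your wastewater and should approach saturation. Use fresh deionised water, since carbonate competes, and adjust to the wastewater's pH with dilute HCl. Use 5.5 if you don't know it, and avoid going much below 5, where the solid starts dissolving. The pH will rise during contact, so record it in every tube at the end.

Your slots go to 20 samples, the ten starting solutions, one solid-only blank and two 15 mg/L controls without solid. Add two 15 mg/L tubes pulled at about six hours to see whether uptake has levelled off. That leaves five for repeat dilutions or real wastewater, where sulfate and phosphate may cut uptake. If rotator space is tight, lay the tubes on an orbital shaker, or drop some duplicates before dropping concentrations.

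Centrifuge, filter at 0.22 µm, and only then acidify to 2% nitric acid, because acid dissolves stray particles and releases their Mo. Ask the ICP operator what range to dilute into, and keep the leftovers.

Uptake in mg/g is the concentration drop times volume over mass, so at 1 g/L it simply equals the drop in mg/L. Plot that against final concentration and try nonlinear Langmuir and Freundlich fits. Without a plateau, report the highest measured uptake rather than an extrapolated capacity.

Before weighing, ask whether the solid is calcined. The carbonate form often takes up little, while calcined, nitrate or chloride forms take much more, so use 20 mg per tube for those.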